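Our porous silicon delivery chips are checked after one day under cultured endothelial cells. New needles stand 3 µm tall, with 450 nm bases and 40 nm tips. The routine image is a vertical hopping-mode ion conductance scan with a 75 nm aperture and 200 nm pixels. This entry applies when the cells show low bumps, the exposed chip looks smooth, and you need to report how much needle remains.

1. Withhold a verdict of degradation. Near-vertical walls barely reduce the current, so the pipette may reach its setpoint only near the substrate. Low bumps could be stumps or membrane around undetected tips.
2. Evaluate arctan[(base width − tip width)/(2H)] for height H. Our walls are about 4° from vertical, with tips below the aperture and pixel sizes, so even new needles may look flat.
3. Rescan with the pipette and its hopping axis at θ = 33° above the chip. This matters most, because it turns the opening toward the walls, which smaller pixels cannot do.
4. Set hops above H/sin θ, about 5.5 µm, for isolated needles, allowing extra for cells. Turn the chip between scans, since each needle hides H/tan θ, about 4.6 µm.
5. Correct the slope and compute w sin θ + u cos θ, with w back along the pipette and u perpendicular and upward. This converts step-like traces into heights.
6. Run an unused chip as a control, with electron microscopy for shape and subsequent damage, because the evidence is thin and contact is not excluded. Check noise on a grid too, as tilting may roughly double it.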